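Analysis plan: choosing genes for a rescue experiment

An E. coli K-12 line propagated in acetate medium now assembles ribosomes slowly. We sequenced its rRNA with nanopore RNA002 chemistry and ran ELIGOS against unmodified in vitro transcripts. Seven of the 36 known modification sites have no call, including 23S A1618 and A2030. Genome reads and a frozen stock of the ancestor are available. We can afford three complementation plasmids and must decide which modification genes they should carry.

A gene will qualify from these data only if its site is detectable in the ancestor. Wild type itself yields only about 31 calls, so cloning straight from the seven gaps could waste every plasmid.

1. We will sequence and process the ancestor identically. Until then, we will provisionally treat 16S m5C967, m5C1407 and m4Cm1402, and 23S m5C1962 and m6A1618, as normally missed. We will keep m6A2030 under investigation because it is normally called, despite sharing its chemistry with A1618. Results are mixed between laboratories, so the analyst must check this pattern in our ancestor.

2. We will begin with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, then tune both on known ancestral sites. The odds ratio is the native error-to-correct ratio divided by the transcript's.

3. We will search about five nucleotides either side of each site. The 16S m3U1498 signal can lie five nucleotides upstream, and neighbouring calls will not count as new sites.

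4. Uncalled sites will be undetermined if coverage is poor or the ancestor also lacks them. Well-covered sites called only in the ancestor will be candidates.

5. We will compare each candidate's error rates directly. A transcript-like rate supports loss, an intermediate rate suggests partial modification, and an ancestral rate suggests a threshold artefact. These rates are only semiquantitative.

6. We will inspect each remaining candidate's gene and promoter, then confirm the change by oligonucleotide mass spectrometry or, for m6A, the site-specific SELECT assay. Knockout and complemented controls will be included where available.

Plasmids will go to confirmed changes. At present, rlmJ, which is responsible for A2030, is a provisional choice, while the gap at A1618 gives no reason to clone rlmF. Undetermined sites will need another assay, such as mass spectrometry, before their genes are considered.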